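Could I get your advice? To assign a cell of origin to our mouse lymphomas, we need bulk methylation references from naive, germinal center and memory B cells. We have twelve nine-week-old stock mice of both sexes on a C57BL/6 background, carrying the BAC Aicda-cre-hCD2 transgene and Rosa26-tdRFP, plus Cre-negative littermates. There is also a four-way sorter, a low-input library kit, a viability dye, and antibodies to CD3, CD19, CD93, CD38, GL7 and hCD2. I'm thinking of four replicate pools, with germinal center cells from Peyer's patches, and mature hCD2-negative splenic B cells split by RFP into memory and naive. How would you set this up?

Your cell numbers should be comfortable. Three mice should give over a hundred million splenic B cells and perhaps a hundred thousand Peyer's patch germinal center cells, so you need not immunise to fill a low-input library. Gut origin may leave some signature, but probably a small one beside the extensive demethylation of the germinal center. Sex should also matter little for an autosomal comparison.

The memory gate is less secure. RFP records any past Cre expression, including brief activation outside a germinal center or expression during development. In unimmunised nine-week-old mice, true memory cells may be only around 1% of splenic B cells. If just 1% of naive cells were also labelled, they would make up half of your memory sample, and excluding hCD2 and CD93 would not remove them once they had matured. Laboratories have had mixed results on such labelling, and I don't know your colony's background rate, but it needn't be high to matter. All four pools would agree on a reference shifted towards naive, and memory-derived tumours could then be assigned to the germinal center. The reverse error is negligible, because unlabelled memory cells are vastly outnumbered in the naive gate.

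Germline or early embryonic recombination is a related risk. One broadly red mouse could supply nearly all the RFP-positive cells in its pool, although it would be easy to spot.

I would make four pools of three, setting reporter gates on the Cre-negative littermates. Before pooling, run a little of each spleen and exclude any animal with widespread RFP in its T cells. Among live CD19-positive, CD3-negative cells, sort Peyer's patch germinal center cells as CD38-low, GL7-positive and hCD2-positive. Split splenic CD38-high cells lacking CD93, GL7 and hCD2 by RFP as you intended, but buy an IgD antibody and require memory cells to be IgD-negative. You will lose some unswitched memory, but should retain tens of thousands of much more convincing cells per pool.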